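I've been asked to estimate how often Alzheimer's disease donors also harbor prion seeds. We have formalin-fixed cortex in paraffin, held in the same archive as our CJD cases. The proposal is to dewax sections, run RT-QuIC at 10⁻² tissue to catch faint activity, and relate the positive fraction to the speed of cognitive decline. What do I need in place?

If co-pathology is rare, a few false calls could make up my whole estimate. At least one assay of embedded human brain gives signals from some negatives at 10⁻² to 10⁻³, so an amplifying CJD control won't justify that load.

Carry-over might contribute, and I'll exclude it first: one fresh blade to deface, another to sample, and the same for recutting suspects. Then I'll titrate positives against dozens of matched negatives, favoring 10⁻⁴ initially while knowing it loses some weak cases. Only calls at the best-separating dilution will enter my prevalence estimate.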